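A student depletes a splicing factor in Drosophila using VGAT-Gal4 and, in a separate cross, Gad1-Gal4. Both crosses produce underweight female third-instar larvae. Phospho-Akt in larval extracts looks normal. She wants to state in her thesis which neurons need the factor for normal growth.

**1. Why is the usual inference, that agreeing drivers implicate GABAergic neurons, unsafe?**

These drivers label different, only partly GABA-positive larval populations. VGAT-Gal4 also labels the growth-regulating insulin-producing cells (IPCs), which Gad1-Gal4 misses, so matching weights can have separate origins.

**2. Does normal phospho-Akt exclude IPCs?**

No. They appear able to affect size independently of insulin-like peptides.

**3. What should she do?**

She should test Ilp2-Gal4 knockdown, then add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown, verifying IPC protection. Full rescue implicates IPCs, partial rescue suggests several sites, and none points elsewhere.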